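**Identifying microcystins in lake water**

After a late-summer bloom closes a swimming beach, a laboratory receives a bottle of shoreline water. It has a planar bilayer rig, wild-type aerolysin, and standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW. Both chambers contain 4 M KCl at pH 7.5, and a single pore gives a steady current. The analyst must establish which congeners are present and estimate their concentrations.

The decisive choice is how little standard to add. Aerolysin captures microcystins efficiently and may retain a molecule for hundreds of milliseconds. The micromolar amounts customary with α-hemolysin therefore overload it, and the events themselves change: blockades acquire a second level and often fail to end. Such events cannot be assigned reliably.

Add each standard separately to the cis chamber, to a final 50 nM for MC-LR, -RR, -YR, -LA and -LF, and at most 25 nM for MC-LY and -LW. The last two can overload the pore even at 50 nM.

Use one voltage throughout. Although 100 mV best separates MC-LR, -RR and -YR, this panel needs 160 mV because MC-LF, -LY and -LW otherwise linger too long.

A low event count tempts the analyst to add more standard, but an occupied pore also yields few events. Examine the trace first. Stepped or lasting blockades call for dilution and a voltage check. Single-level blockades that return to baseline need only more recording time, even at less than one per second.

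Collect over 500 events per congener from three or more pores, accepting dwell times up to 10 seconds. Calculate blockade as 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current. Expect 40–60%. Fit Gaussians to blockades and exponentials to dwell times, and identify mainly by blockade because dwell times overlap.

Filter the unconcentrated lake water at 0.2 µm and dissolve KCl in it to 4 M. Obtain event frequencies from exponential fits of inter-event times, and compare them with blanks and matching calibrations for each congener, diluting samples above the range. Finally, spike standards in turn, since peaks can shift and may lie only two percentage points apart.

These loadings are provisional, and validation in natural water is slight. A dilution series and an LC–MS/MS check on a split sample will test both.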